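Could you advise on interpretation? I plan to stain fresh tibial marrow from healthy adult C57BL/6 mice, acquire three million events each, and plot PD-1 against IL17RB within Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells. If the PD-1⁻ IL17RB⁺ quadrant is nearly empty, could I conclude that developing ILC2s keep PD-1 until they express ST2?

You would be arguing from absence among cells that have already passed a filter. A filter modelled on familiar examples can erase an unfamiliar class, making the survivors seem to confirm the expected pattern. In bacterial RNA sequencing, for instance, requiring whole reads to match the genome hides short RNAs, because their reads end in adapter sequence.

Your α4β7 gate would hide the very intermediate that contradicts your conclusion. The quadrant would be nearly empty even with those cells in the tube, and you would place PD-1 loss too late.

In this marrow, α4β7 drops with the arrival of IL17RB and remains low while PD-1 is lost. IL18Rα lasts into the ST2⁺ stage, so don't select against it either. Keep every α4β7 level, gate Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺, and redraw your plot using fluorescence-minus-one boundaries. The PD-1⁻ IL17RB⁺ cells are the late committed precursors. Then compare their α4β7 with that of the PD-1⁺ IL17RB⁻ progenitors, which should be clearly brighter.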